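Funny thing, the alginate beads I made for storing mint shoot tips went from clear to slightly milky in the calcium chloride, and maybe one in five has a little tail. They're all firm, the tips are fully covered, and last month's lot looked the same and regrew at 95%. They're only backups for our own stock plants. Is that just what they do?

Yes, that's just what they do. Alginate turns slightly milky as calcium crosslinks it, and tails form when a drop sets before it has rounded up. With firm beads, covered tips and 95% regrowth from a lot that looked the same, there's nothing to fix, so store the tailed ones with the rest.

If you'd like rounder beads next time, release each drop slowly from a few centimetres higher, with the calcium chloride barely swirling.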